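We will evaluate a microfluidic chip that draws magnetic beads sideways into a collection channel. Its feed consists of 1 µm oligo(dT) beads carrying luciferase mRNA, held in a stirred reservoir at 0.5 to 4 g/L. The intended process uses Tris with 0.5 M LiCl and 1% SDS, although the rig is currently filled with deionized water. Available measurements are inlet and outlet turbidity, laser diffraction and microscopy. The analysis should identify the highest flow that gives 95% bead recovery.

Primary condition. The flow limit will be estimated from loaded beads verified to be single in the process buffer. Water runs will not serve as the dispersed baseline. Contrary to what salt screening predicts, these beads remain near 1.1 µm in the salty SDS buffer but can form 3–6 µm agglomerates within minutes in well-stirred water. Agglomerates cross the channel faster and would inflate the limit. Plain carboxyl beads do not reproduce this behavior and will not be substituted.

Preparation. Each 0.4 L feed will receive one minute of probe sonication at about 50 kW/m³. Power density will be calibrated in water as P/V = ρ·cp·ΔT/Δt, the product of density, specific heat capacity and heating rate. Stored beads will always be redispersed, including those refrigerated in lysis buffer. Any freeze-dried stock will receive ten seconds at about 1,350 kW/m³ in 15 mL.

Run acceptance. We will start at 4 g/L, where growth would be fastest. The volume median will be recorded immediately and at five-minute intervals throughout stirring and separation, with microscopic confirmation. Recovery will be calculated from calibrated turbidity only while size is stable, because agglomeration lowers the signal at unchanged bead mass. Drifting runs will be repeated after sonication or modeled using their measured distributions.

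Quality checks. Binding capacity and RNA integrity will be assayed after sonication. Capacity should survive the gentler setting, but its response to drying or stronger sonication is unestablished, as is the condition of bound RNA.

Scope. These expectations rest on one bead type with purified RNA. Unloaded oligo(dT) beads and SDS-free buffer will probe the presumed roles of RNA bridging and detergent stabilization. Lysates, washes and elution buffers will each need separate assessment, since the dilute liquids may resemble water.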